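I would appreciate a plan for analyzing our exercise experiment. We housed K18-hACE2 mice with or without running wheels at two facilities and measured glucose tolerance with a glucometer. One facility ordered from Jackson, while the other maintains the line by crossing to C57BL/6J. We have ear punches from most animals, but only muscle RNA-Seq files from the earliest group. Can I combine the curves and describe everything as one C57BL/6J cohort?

First find out which Nnt alleles each mouse has. C57BL/6J carries a loss-of-function deletion in this mitochondrial redox gene, but your line was founded on C57BL/6J × SJL/J. The purchased mice could all have an intact copy, and the backcrossed colony could still be mixed. Only animals with two verified homozygous parents are exempt from testing.

1. Test every ear punch with a PCR that distinguishes the intact and deleted alleles.

2. For the earliest group, take exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion and exon 9 does not. Numbering varies, so verify that your target falls within the deleted region.

3. Search each animal's raw reads for exact 31-base matches, using BBDuk or a similar tool. Count a pair once if either mate matches. Avoid gene-level counts, because the deleted allele still produces RNA and the standard reference is itself C57BL/6J.

4. Call a carrier when both exons are clearly supported. Abundant exon 2 with no exon 9 points to homozygous deletion. If both are scarce, record the genotype as unknown.

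5. Check every zero. The expected exon 9 count for a heterozygote is roughly 0.5 × the animal's exon 2 count × the exon 9 to exon 2 ratio in similarly prepared carriers. It should comfortably exceed five. Borderline calls and zygosity need PCR, so leave them unresolved if no material remains.

6. Record genotype apart from source and breeding history. Carriers are not pure C57BL/6J, although the allele doesn't identify the other strain. Deletion does not prove purity.

7. Tabulate genotype against facility and wheel access. Add it as a covariate if it varies independently, and report confounding if it does not.

If the glucose curves differ by genotype, remember that other background variants could be responsible. Your design cannot isolate Nnt as the cause.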